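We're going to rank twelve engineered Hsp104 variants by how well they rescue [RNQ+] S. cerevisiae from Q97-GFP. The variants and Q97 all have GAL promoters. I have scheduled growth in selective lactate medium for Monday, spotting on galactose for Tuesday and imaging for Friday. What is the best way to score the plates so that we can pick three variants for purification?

Add an overnight galactose step before you spot. Taken straight from lactate, even wild-type Hsp104 yields only scattered colonies in this system, so good variants could look inactive. After preinduction, working suppressors grow evenly and inactive ones still fail.

Transform one [RNQ+] stock afresh with the variants, wild-type Hsp104 and empty vector. Grow them at 30°C in selective 2% lactate medium, then transfer a portion of each to 2% galactose for the same single night. Match densities and spot tenfold series on galactose and glucose.

Score the last dilution with even growth on galactose, relative to the preinduced vector and wild-type Hsp104, using glucose to confirm equal loading. This ranks growth after preinduction, which need not reflect the share of original cells protected. If you also plate from lactate, count the sparse colonies against the vector's. Only certain genes produce them, so don't write them off as escapers.

Retransform the leaders, verify that they still express Q97-GFP, and purify the best three that hold their place.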